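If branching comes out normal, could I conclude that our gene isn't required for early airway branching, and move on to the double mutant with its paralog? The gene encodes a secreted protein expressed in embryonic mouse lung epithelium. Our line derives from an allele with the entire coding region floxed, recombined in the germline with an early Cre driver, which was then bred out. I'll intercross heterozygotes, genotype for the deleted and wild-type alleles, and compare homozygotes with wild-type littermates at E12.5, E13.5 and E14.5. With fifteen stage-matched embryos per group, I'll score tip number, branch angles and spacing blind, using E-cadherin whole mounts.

A normal result is only as convincing as the knockout, and yours leaves little room for residual function. With the whole coding region gone, there is no truncated protein or alternative splice product to do the job, and no mutant coding transcript whose decay might induce related genes. Germline transmission rules out mosaic deletion, which would be particularly troublesome for a secreted protein, since a few unrecombined cells can supply their neighbors. Breeding out Cre removes its effects, and genotyping for both alleles separates homozygotes from heterozygotes.

So how could the lungs look normal if the protein really were needed? The most plausible remaining route is supply from the heterozygous mother. Anything deposited in the egg would be diluted away long before the lung buds form, so the protein would have to circulate, reach the embryo and accumulate in the lung at a useful concentration. That is possible for some secreted factors, but nothing you describe suggests it for a product made locally in the epithelium. I wouldn't breed null mothers or set up explants on that possibility alone.

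You could also miss a small effect. Still, fifteen stage-matched embryos per group, blind scoring and three successive days give you a good chance of seeing a meaningful change, including a delay that later catches up. Angles and spacing cover patterning defects that tip counts would miss, and littermates limit background differences. Your confidence intervals will show how large an effect remains compatible with the data. Later functions, such as alveolar development, lie outside the claim you want to make.

The paralog may well cover for the missing gene, but that would not make your conclusion wrong. A gene whose loss is covered is not individually required, even if it normally contributes, and the double mutant is the direct way to test that overlap.

If branching is normal, you can conclude that the gene is not required in the embryo for airway branching through E14.5 on this background. Run the comparison as planned and move on to the double mutant.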